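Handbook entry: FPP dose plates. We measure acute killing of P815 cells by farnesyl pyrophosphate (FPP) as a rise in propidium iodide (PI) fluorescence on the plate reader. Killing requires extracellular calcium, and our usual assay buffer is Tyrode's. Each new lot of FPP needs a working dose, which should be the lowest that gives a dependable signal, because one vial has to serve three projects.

Titrating in Tyrode's can overstate the dose you need by threefold or more, probably because FPP precipitates with calcium.

1. Wash cells twice in calcium-free PBS to remove residual calcium.
2. Plate 100,000 in 80 µL of 0.9% NaCl with PI, and read a baseline for normalization.
3. Add 20 µL of 5× FPP in saline, spanning 6–30 µg/mL final.
4. Wait 10 minutes, so that cells meet FPP before calcium.
5. Add CaCl₂ to 2 mM to start killing, and read for an hour.

The benefit of order alone is unproven, so try both orders in saline once.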